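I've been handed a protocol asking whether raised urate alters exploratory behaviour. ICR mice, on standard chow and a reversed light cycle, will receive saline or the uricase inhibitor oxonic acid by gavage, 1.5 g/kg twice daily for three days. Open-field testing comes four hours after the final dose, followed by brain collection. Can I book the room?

Everything rests on partial inhibition changing something downstream. If a small share of normal activity meets the need, it won't. Platelets come to mind: mildly inhibit their myosin motor and they pull far less, yet keep their shape, probably because shape takes so little motor activity.

Here the uninhibited share of uricase can probably keep urate low. I might conclude that urate doesn't affect behaviour without ever having raised it.

This very regimen can leave four-hour plasma urate near saline levels, although experience with the inhibitor varies between labs. So I'll pilot first, bleeding at one, two, four and eight hours. I'll include saline, inhibitor, the precursor inosine at 1.5 g/kg per dose, and the combination, which may reach only about 120 µM. A week of oral inhibitor at 250 mg/kg daily can suffice in Kunming mice, but the kidney injury could confound behaviour. If the combination raises urate in brain as well as plasma, I'll test it against inhibitor alone, keeping an inosine-only control.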